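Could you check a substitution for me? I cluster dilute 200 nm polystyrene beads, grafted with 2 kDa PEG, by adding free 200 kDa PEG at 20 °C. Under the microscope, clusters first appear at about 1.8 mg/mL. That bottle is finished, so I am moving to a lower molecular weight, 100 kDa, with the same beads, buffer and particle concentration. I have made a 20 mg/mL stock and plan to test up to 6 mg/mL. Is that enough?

Yes, that range should be enough. Ordinary scaling fails badly when these grafted beads are moved to really short free PEG, around 2–8 kDa, which can need 40–50 times the long-chain mass concentration. The suspected reason is that small coils enter the grafted layer and their short-ranged attraction is masked. Your replacement is 100 kDa, with coils still much larger than that layer is thick, so the large multiplier does not apply.

Use the usual estimates. Halving the molecular weight raises the onset about 1.1-fold by the hard-sphere depletion formula and about 1.7-fold by overlap scaling, which puts it near 2–3 mg/mL.

Mix your bead suspension with stock and buffer to give 0, 1, 1.5, 2, 3, 4 and 6 mg/mL, holding the final particle concentration constant. Stay near 20 °C. Keep scoring by microscopy, because long chains give strings and branched clusters that may not settle, and allow one day to two weeks for equilibration. Finally, dilute a positive sample below onset and confirm that it redisperses.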